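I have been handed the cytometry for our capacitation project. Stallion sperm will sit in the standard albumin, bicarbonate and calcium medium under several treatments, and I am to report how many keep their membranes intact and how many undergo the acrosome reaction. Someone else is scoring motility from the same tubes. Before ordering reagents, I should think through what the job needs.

Which sperm will I actually count? The swimmers will clump and miss my gate, so staining live could put viability 20–30 points too low and total reaction too high. Breaking clumps damages membranes, so I must record viability beforehand.

I'll apply fixable viability dye for 30 minutes, fix in 2% paraformaldehyde, wash, and disperse with 1% Triton X-100 for 10 minutes. After rewashing, I'll label with FITC-PSA in Accumax, scoring PSA-dim cells as reacted. If membrane integrity trails total motility by more than a few points, I'll look for surviving clumps under the microscope.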